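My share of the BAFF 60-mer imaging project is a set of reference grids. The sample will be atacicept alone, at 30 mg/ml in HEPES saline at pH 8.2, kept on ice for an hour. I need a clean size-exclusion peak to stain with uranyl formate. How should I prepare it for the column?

Phosphate would spoil a uranyl stain, but this buffer has none.

Clarifying means discarding something, which misleads when the discard is rich in the target. Bacterial surveys suffer this way when reads from a related gene are binned as off-target, though they make up most of some species' signal.

The equivalent in this project is BAFF 60-mer mixed with excess atacicept. That complex precipitates on ice, and must be recovered by warming the pellet and running the column at room temperature. But that loss requires a complex, and my tube has no BAFF. Free atacicept is just what stays in the cold supernatant.

So I'll follow the ordinary routine: spin at 4°C, load the supernatant, collect the main peak, dilute and stain.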